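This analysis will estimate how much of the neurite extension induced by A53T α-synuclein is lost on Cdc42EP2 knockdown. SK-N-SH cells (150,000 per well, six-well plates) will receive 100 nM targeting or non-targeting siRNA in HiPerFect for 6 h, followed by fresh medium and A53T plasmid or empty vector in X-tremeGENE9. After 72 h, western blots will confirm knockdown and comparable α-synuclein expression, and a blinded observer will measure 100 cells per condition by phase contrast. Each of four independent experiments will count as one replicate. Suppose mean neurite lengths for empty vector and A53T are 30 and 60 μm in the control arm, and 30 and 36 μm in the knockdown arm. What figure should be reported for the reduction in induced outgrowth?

The quantity of interest is the extension added by A53T, so each arm needs its own empty-vector baseline subtracted. The induced growth is 60 − 30 = 30 μm with non-targeting siRNA and 36 − 30 = 6 μm with knockdown.

One concern is that siRNA delivery followed by a second transfection could suppress outgrowth regardless of sequence. The dose is substantial: 100 nM in roughly 2 mL is 200 pmol, or nearly a billion duplexes supplied per seeded cell, and even a small internalised fraction could load the silencing machinery heavily. However, the control arm receives the same dose and both reagents, yet still doubles its neurite length. A shared burden cannot explain the 24 μm gap between the A53T groups. The identical baselines also argue against general toxicity from the targeting siRNA, and the blots will check for unequal α-synuclein expression.

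Another concern is that knockdown or growing space might run out before measurement. With a rough doubling time of 36–48 h, the cells would multiply three- to fourfold, reaching about 450,000–600,000 on 9.6 cm². That could produce some neighbour contact, but it applies to both arms and evidently permits 60 μm neurites, so it cannot impose a ceiling at 36 μm. The same one or two divisions dilute the siRNA only modestly. Silencing usually lasts around four to seven days, compared with the three needed here, and the endpoint blot will confirm it.

The figure to report is therefore an 80% reduction in A53T-induced neurite extension, calculated as (30 − 6)/30, relative to non-targeting siRNA. It should be calculated within each of the four experiments to obtain its uncertainty. The fall from 60 to 36 μm is 40%, but that describes total length, including the baseline that A53T did not induce.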